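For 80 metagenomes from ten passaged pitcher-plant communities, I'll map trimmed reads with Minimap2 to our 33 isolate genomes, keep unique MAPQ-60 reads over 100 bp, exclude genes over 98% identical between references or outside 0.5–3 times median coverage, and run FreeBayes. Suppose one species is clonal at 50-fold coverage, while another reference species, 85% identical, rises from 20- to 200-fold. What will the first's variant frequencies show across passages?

My main question is whether the rising relative could leak reads onto the clonal species and create variants that seem to sweep. If a fraction of its reads mismapped at a site, 1% leakage would give a false allele frequency rising from about 0.4% to 4%. Reaching 20% would take roughly 6% leakage at the final coverage.

Is that plausible here? At 85% identity, a 150-base read has roughly 22 differences from the wrong genome and almost none from its own. Both references are available, so Minimap2 should strongly prefer the right one. In conserved stretches, ambiguous reads get low mapping quality and are discarded, and the 98% filter removes the most similar genes. A read carrying a distinguishing allele also matches its own reference better precisely because of that allele. I therefore expect leakage to be far below the level needed.

I can see an exception if the relative carries sequence missing from its own assembly but present in the first species' genome, such as a shared mobile element. Those reads could map confidently to the wrong place. That would be local, though, and adding 200-fold to 50-fold coverage would breach the threefold cutoff, although intermediate passages might slip through.

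So I expect the first species to look clonal throughout, with essentially flat frequencies: near zero for alternative alleles, or near one for any fixed differences from its reference. There will be scattered one- or two-read errors at roughly 2–4%, but no genome-wide rise tracking the relative's tenfold expansion.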